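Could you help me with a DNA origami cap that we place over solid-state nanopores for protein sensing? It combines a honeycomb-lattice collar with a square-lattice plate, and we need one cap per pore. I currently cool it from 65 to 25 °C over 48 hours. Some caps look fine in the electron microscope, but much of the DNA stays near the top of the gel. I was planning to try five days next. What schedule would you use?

I would go shorter. Your caps may be complete within hours, and the material high in the gel may be finished caps that associated while warm. Five days could make that worse.

Find out where they fold by watching your usual mixture scatter light in a temperature-controlled fluorometer, with both monochromators matched near 350 nm. Denature at 67 °C, then record for half an hour at each successive degree. Look for the few steps where intensity climbs strongly.

Continue well into the fifties. A starting schedule for square-lattice struts is 65 to 58 °C at 30 minutes per degree, but a mixed-lattice cap might fold below that range and be missed.

Build your schedule from 15 minutes at 67 °C followed by the active steps. Give each 10–30 minutes if it flattens quickly, or about an hour otherwise. Then go straight to 4 °C.

I cannot promise a yield, as experience covers few designs. Clumps also raise the signal, so run old and new batches side by side on a gel and image the leading band.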